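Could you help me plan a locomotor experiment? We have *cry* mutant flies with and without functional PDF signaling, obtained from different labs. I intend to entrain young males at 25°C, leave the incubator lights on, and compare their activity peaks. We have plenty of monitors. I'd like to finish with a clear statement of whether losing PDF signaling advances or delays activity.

Make light intensity a factor in the experiment. In dim constant light, expect double mutants to peak about six hours late. Bright light nearly removes that delay in *pdfr; cry* flies and can make *cry Pdf* flies look similarly early, while controls barely shift. Unmatched backgrounds may contribute to that reversal.

1. Put your stocks into a common genetic background.
2. Run the genotypes together at 30 and 1,000 lux, with about 30 males each per level. Read lux and irradiance at the tubes.
3. Follow six days of 12:12 light-dark with nine of constant light.
4. Fit individual cosines on day two, ahead of the fading of mutant rhythms. Take circular means of the peaks, leaving scattered groups without a phase.
5. Wrap mutant minus control as ((difference + 12) mod 24) − 12. Leave the direction open near twelve hours.
6. Score rhythmicity and period from day three onward.

If both levels give the same difference, state its direction for that range. Otherwise, fill in intermediate intensities and give the result for each.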